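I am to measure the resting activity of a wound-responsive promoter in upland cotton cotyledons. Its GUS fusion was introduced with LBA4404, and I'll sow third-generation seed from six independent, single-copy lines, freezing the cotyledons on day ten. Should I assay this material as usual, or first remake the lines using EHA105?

Insertion position is the familiar worry, but six independent lines will reveal that variation. The strain gives me more pause, because delivering a reporter can arouse the stress response that it reports.

That requires an inoculation of the tissue being measured. In transient cotton assays, LBA4404 is preferred for weak signals, giving about ten times GV3101's activity and four times EHA105's. It also raises wound-responsive transcription, as Silwet L-77 does, so stress studies compromise on EHA105 with 0.01% Tween 20.

My seedlings, though, inherit their reporter. The inoculation was generations ago, and these cotyledons meet neither bacteria nor surfactant. Remaking the lines would gain nothing. I'll sow the existing seed, freeze on day ten, and measure GUS per milligram of protein.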